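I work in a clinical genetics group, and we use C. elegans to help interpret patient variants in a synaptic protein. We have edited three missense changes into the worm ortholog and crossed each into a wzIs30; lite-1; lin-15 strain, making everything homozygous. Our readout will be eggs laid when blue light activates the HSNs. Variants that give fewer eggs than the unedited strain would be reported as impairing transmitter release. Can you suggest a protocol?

A quick comparison could label a variant as release-defective when it really makes neurons more sensitive to your optogenetic transgene. Homozygous wzIs30 sometimes derails HSN development, and the unedited strain reveals only how often that happens in an unedited background.

Score heterozygous carriers, whose HSNs are ordinarily well formed and light responsive. For each variant, obtain a second line with the same homozygous edit, lite-1 and lin-15, but no wzIs30. Mate its hermaphrodites with males from your existing line. The glowing daughters retain two copies of the variant and have just one of the transgene. Produce the unedited reference and any rescue animals this way too, and remake them for each replicate.

Move late L4s to all-trans retinal for 24 hours, then count eggs over 60 seconds of illumination in roughly 20 per group, with retinal-free animals alongside.

Before classifying any variant, use the YFP to assess its HSN cell bodies, processes and vulval contacts. Evidence that backgrounds differ in vulnerability is limited and qualitative, so each needs its own look. Where anatomy stays abnormal, report that low counts cannot be ascribed solely to release.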